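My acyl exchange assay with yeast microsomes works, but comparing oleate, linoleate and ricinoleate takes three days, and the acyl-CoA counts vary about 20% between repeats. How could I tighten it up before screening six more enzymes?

First, count the free fatty acids too, by TLC of the chloroform phase. Yeast thioesterases rapidly hydrolyse ricinoleoyl-CoA even with BSA, so acyl-CoA counts alone miss most ricinoleate transfer and can invert your ranking. Add both pools and subtract the empty vector. Check that excess DTNB, which scavenges CoA, suppresses release, as phospholipase activity would persist.

Then run all three substrates side by side from one master mix and tackle the phase separation, a likely source of that scatter.

- Use single-use aliquots of microsomes, with staggered starts and times in the linear range.
- Spike labelled acyl-CoA into six stopped reactions. If these vary by 20% too, fix the extraction. Otherwise, look at lipid delivery and microsome pipetting.
- Count the chloroform-washed aqueous phase together with the interface protein, which carries most of the acyl-CoA, and normalise to total recovered counts.
- Count that fraction directly once you've confirmed that its label is acyl-CoA, since free ricinoleate can carry over.

Screen in triplicate at one time point, with empty vector and your current enzyme in every batch.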